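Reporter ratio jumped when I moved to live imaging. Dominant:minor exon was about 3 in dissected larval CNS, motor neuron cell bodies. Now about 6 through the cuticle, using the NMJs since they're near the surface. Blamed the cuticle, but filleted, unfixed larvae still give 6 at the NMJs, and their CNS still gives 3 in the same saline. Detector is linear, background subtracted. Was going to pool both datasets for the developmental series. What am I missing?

You changed compartment as well as preparation: the 3 comes from cell bodies and the 6 from terminals. Your fillets show this nicely, since both values appear in the same saline with no cuticle in the way. Don't pool the datasets, because any change in the mix of sites across stages would look like developmental regulation.

Splicing happens in the nucleus, so the difference most likely arises afterward. I would consider these causes, in order:

1. The ratio really differs between compartments. In larval motor neurons, reporters for mutually exclusive exons can favor the dominant exon more strongly in terminals, whichever color it carries. The cause is unknown, and it may not hold for every gene. The fix is to measure one compartment throughout.

2. The measurement is biased at one site. Oversubtracting muscle background from the dim minor channel inflates the ratio, while depth in the CNS attenuates the colors unequally. Use background immediately beside each bouton, check a reporter-negative larva, and see whether the ratio tracks brightness or depth. The fluorophores may also differ in maturation and stability, or one may be retained in somatic aggregates or lysosomes. Look for somatic puncta in one color, and for a ratio that shifts along the nerve.

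3. You are sampling different neurons. A few accessible NMJs may not represent the average motor neuron. Compare the soma and terminal of one identified cell, such as RP2, using a sparse driver, which also reduces light from neighboring somata.

The quickest next step is to reanalyze your fillet images for brightness and depth effects. The most decisive control is a reporter with the fluorophores swapped: if the terminal bias follows the color rather than the exon, it comes from the fluorophores or optics. If it follows the exon and survives the background checks, it supports the first cause, though it doesn't show where the native isoforms reside. The swap also calibrates each compartment: the geometric mean of the two constructs' dominant:minor ratios cancels unequal detection of the colors.

For the series, I would use cell bodies in dissected CNS at every stage, with RT-PCR at two or three stages to confirm the trend. If you need to follow individual animals live, keep the NMJs as a separate series on the same muscle and segment. Avoid dividing by two to convert them, since that factor may change as axons lengthen and protein accumulates.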